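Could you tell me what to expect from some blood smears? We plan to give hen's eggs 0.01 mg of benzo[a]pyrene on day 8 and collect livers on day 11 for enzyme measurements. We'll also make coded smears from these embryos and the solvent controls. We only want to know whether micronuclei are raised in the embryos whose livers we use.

Scorer bias is the usual concern with a famous carcinogen, but your coding deals with it. A small, early dose of something very toxic does resemble a setup for false negatives, in which embryos die before an effective dose can be reached. That is how day-8 testing misses benzo[a]pyrene, and why classifying it takes a single, higher day-9 dose with day-11 sampling.

For that to mislead, though, someone has to extend the negative to the compound in general. You are asking only about these embryos at this exposure, and what a larger dose would do a day later cannot change their counts.

Expect frequencies close to the controls. Keep your schedule, score 1,000 erythrocytes in each of six viable eggs per group, and report the result for that dose and timing.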